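An immunologist using OX40-Cre mice would take it for granted that the gene deletion is confined to T cells. I've been reading that it also occurs in epidermis and hair follicles, so T cells can be blamed for disease originating in skin. Apparently "specific" only covers the cells somebody has inspected.

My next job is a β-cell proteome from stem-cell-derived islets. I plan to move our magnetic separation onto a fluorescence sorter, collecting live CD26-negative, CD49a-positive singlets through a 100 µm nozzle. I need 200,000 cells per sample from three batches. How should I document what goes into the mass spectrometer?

My gate is my Cre line: it takes whatever meets its rule. Any other endocrine cell inside it would be my epidermis, adding proteins that I'd wrongly list under β cells.

In the magnetic version, δ cells can travel with β cells and contribute something like a sixth of the yield, perhaps because they also display CD49a. Other labs' results are mixed, and a sorter may separate them differently, so I need my own count.

I'll plate some of each batch sparsely and stain for insulin and somatostatin, plus DAPI. Using SLC18A1 as the partner would leave δ cells unidentified. After scoring several hundred cells, I'll report the insulin-only and somatostatin-only percentages beside each proteome.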